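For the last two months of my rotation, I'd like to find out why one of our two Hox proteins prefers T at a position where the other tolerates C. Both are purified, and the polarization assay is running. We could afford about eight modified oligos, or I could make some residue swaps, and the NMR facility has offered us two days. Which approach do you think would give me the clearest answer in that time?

I'd use the modified oligos. The likeliest explanation is that the selective protein contacts the thymine methyl group, and your polarization assay can test that within a few weeks. Residue swaps are easier to choose once you know what is being recognized, and two days of NMR is unlikely to settle it without labeled protein and assignments.

Start by comparing both proteins on four duplexes, with T or deoxyuridine opposite A, and C or 5-methylcytosine opposite G. If the methyl explains the preference, the selective protein should bind methylcytosine better than C and will usually lose affinity with uracil, while the tolerant one changes little. That takes only two modified strands.

Methylcytosine rescue supports a role for the methyl even if uracil binds like T, since a complex may rearrange and compensate for the missing group. To check, footprint longer T, uracil and methylcytosine duplexes with DNase I, free and bound. Differences that appear only with protein indicate an altered complex.

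If uracil binds like T, methylcytosine doesn't rescue and the footprints match, look at the partner base. Inosine opposite C makes the minor groove resemble that of an A:T pair, so rescue there points to minor groove contacts or shape, both common in Hox recognition. Diaminopurine opposite T gives the reverse test. I'd order all four modified strands now to avoid a second wait.

Use the duplexes as unlabeled competitors against your existing probe, which saves paying for dyes. Keep the probe below its Kd and the protein at roughly 50 to 70 percent probe binding, then run twelve threefold competitor dilutions from about 10 µM. Repeat on three days, with the T duplex on every plate. Measure strand concentrations carefully, since errors there look like affinity differences. If the preference was originally seen with Exd or Pbx, include that partner, because some Hox differences only emerge in the complex.

Spend the second month on one or two reciprocal swaps. A methyl effect would send me to differences in or near the recognition helix, and a minor groove effect to the N-terminal arm. If the mutants aren't ready in time, the oligo comparison should still make a good rotation result.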